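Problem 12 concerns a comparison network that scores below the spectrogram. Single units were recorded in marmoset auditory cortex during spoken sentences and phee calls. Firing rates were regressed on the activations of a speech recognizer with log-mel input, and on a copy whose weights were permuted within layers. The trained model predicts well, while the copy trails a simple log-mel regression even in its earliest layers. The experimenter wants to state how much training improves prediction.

This pattern can arise when permutation keeps the large weights produced by training but removes their arrangement. Units probably saturate, and sound information is lost before it reaches the regression. Small default weights usually preserve most of it. Saturation remains a proposed explanation, and the effect may differ with activation functions and normalization, so examine your own activations.

To correct the estimate, take these steps.

1. Replace the control with newly instantiated networks, using default initialization and several seeds. Retain the fixed preprocessing, but import no trained weights or normalization statistics.
2. Regress firing on the recognizer's exact input with identical lags and fitting procedure. Confirm that the new early layers come close to this score. If they are far below it, search for saturated or inactive units.
3. Quote trained minus newly initialized as the improvement. The remaining gap, newly initialized minus permuted, reflects the choice of control. Compute it separately for sentences and calls.
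4. Include the strongest spectrogram baseline on validation data, testing at least a cochleagram and log-mel features.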